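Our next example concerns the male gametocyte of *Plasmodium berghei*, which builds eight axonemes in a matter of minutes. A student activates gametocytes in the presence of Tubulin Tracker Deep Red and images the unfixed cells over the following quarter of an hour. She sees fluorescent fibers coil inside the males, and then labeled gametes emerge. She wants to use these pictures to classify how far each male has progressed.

Can she take the pictures at face value? Ask yourselves when this probe misleads us. The trouble comes about a day after activation, when the intact ookinete seems to shut it out. A cell with a complete microtubule array can then look empty, and we need a short lysophosphatidylcholine treatment to see the array in even part of the population. Not every laboratory finds the same thing, so if you work on ookinetes, check treated against untreated cells yourselves.

Now look at her clock. She is watching males in their first fifteen minutes, and both activating males and male gametes stain directly. The barrier belongs to a stage that is not in her sample. Permeabilizing would only risk disturbing the process she wants to watch.

So she carries on as planned. She defines her categories beforehand, such as no visible axonemes, axonemes within the cell, and emerging gametes. She keeps the imaging settings constant, scores each male by the same rules, and repeats with independent preparations. The straightforward reading is the right one here.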